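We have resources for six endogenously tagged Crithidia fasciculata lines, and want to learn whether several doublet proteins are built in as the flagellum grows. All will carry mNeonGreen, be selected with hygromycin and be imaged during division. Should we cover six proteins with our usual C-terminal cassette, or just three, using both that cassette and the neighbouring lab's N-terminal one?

Consider what each design lets you separate. With one modified version of a protein, its own behaviour and the effects of modifying it are confounded. That matters for timing, because a label can interfere with whatever postpones entry while leaving the final binding site usable.

Your usual cassette occupies the C terminus and exchanges the 3′ untranslated region (UTR), often a regulatory sequence in trypanosomatids. Either change might let a latecomer into the growing flagellum, where you would mistake it for an original building block.

Trypanosoma brucei supplies the precedent: a C-terminal fusion can sit correctly in the axoneme while losing its bias towards the older flagellum. Only two related proteins are known to do this, so I can merely suspect it in Crithidia. Still, six evenly labelled lines would establish the behaviour of six fusions and leave the native proteins in doubt.

Choose three proteins, tagged at each end in separate lines, and verify that the N-terminal cassette preserves the native 3′ UTR. Compare new-to-old intensity per unit length, after subtracting background, over a range of new flagellum lengths. Accept incorporation during growth where both ratios are near one. Where only the N-terminal fusion prefers the old flagellum, suspect late addition and check untagged cells with an antibody.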